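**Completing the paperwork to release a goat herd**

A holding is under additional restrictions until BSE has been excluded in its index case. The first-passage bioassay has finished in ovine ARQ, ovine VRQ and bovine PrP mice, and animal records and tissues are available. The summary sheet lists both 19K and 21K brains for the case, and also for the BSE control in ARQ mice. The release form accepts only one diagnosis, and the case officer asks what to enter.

**Likely cause.** The animal receiving an isolate helps determine the band. Authentic goat BSE produces 21K in some recipients, so the control result does not establish contamination. Classical scrapie can also produce 19K, particularly in VRQ and bovine PrP mice. Entering whichever diagnosis matches the commonest band could release the wrong herd.

**Remedy.** Base the entry on how well the isolate transmits across lines, supported by single-brain blots.

1. Verify that all three lines received aliquots of one homogenate and that each has its own BSE and scrapie references. Do not borrow expectations from another line, even one with identical PrP.
2. Type all positive brains without pooling, and count those with 19K, 21K and mixed patterns. Any 19K keeps BSE under consideration for now.
3. Work out the fraction positive in each line, omitting negative animals lost before day 100.
4. Multiply that fraction by the score below to obtain transmission efficiency.

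| Mean survival of positives (days) | Score |
|---|---|
| Below 200 | 1.00 |
| 200–299 | 0.83 |
| 300–399 | 0.67 |
| 400–499 | 0.50 |
| 500–599 | 0.33 |
| 600 or more | 0.17 |

5. **Mark the case BSE-like if it is less efficient in VRQ mice than in both ARQ and bovine PrP mice.**
6. Inspect glycosylation in the bovine PrP brains. BSE is mainly diglycosylated, whereas 19K arising from scrapie carries much less glycosylation. If wild-type RIII results are available, 19K there favours BSE and 21K favours scrapie.
7. Enter "BSE excluded" only when the efficiency profile and the blots each point to scrapie. If they conflict, or transmission is weak everywhere, report an inconclusive result and do not recommend release.

**Cautions.** This guidance rests on sparse BSE data, and blot methods vary between laboratories, so confirm the expected ranking with your own references. A low-titre sample can give a misleading profile. Performance on mixed BSE and scrapie infections is unknown.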